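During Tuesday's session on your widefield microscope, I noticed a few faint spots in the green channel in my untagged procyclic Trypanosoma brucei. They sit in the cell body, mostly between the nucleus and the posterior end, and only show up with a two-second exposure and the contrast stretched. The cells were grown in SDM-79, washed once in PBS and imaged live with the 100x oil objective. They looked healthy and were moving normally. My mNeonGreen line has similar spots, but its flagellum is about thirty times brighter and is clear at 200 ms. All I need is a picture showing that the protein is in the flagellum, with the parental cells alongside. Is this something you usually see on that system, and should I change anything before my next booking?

Faint spots like these are common in live procyclics on widefield systems, and you don't need to change your preparation. They are almost certainly autofluorescence, probably from the lysosome and other endocytic compartments, which lie between the nucleus and the posterior end. Their presence in the parental cells shows that they don't depend on the tag, and a flagellum thirty times brighter is a convincing result.

For your next booking, I would do the following:

1. Prepare both lines as before, from cultures at a similar mid-log density. Image within about 20 to 30 minutes of washing, since cells deteriorate in PBS.

2. Set the exposure on the tagged line. Start at your 200 ms and check that the brightest part of the flagellum isn't saturated.

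3. Image the parental cells with exactly the same exposure, illumination and gain. The spots should be barely visible, if at all.

4. Take a phase contrast or DIC image of every field, so readers can see that the dark parental panel contains cells. Focusing in transmitted light also limits bleaching. Five to ten fields per line should give you plenty of representative cells.

5. Apply the same minimum and maximum display values to both green images, add a scale bar and keep the raw files. Watch for automatic scaling in both the acquisition software and Fiji, as it will stretch the parental image and make the spots look bright again.

If movement blurs the flagellum, use only 2 to 3 µl under a 22 mm square coverslip, or let the cells settle on a poly-lysine slide for a few minutes. You probably also have enough signal to drop to 50 to 100 ms.

Should any spots remain visible in the final figure, leave them in and note in the legend that faint cell body autofluorescence is also present in the parental line.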